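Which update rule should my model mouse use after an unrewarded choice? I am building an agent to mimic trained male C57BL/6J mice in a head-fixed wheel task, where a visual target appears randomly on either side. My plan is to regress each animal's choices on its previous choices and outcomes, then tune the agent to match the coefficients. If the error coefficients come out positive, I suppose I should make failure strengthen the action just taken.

Mice in this task repeat errors when they are disengaged, but tend to switch after errors when engaged. A fit to all trials shows repetition, probably because disengaged animals keep picking one side whatever the stimulus. Matching that fit could turn a side bias into a learning rule, so get separate targets for your agent first.

1. Within each session, set win_k to the choice k trials ago (right +1, left −1) if it was rewarded, and to zero otherwise. Define err_k the same way for errors.

2. For each mouse, fit logit P(right) = bias + contrast terms + Σ(a_k·win_k + b_k·err_k), with k from 1 to 7. Negative b_k indicates switching. Positive weights that barely fade with lag, or repetition that builds over successive errors, are best read as side bias.

3. Estimate engagement on each trial. A hidden Markov model with a logistic choice model per state (a GLM-HMM) is a practical option, though not established as more accurate than simpler corrections. Use stimulus and bias inputs and several initialisations. Begin with two states and compare one to four on held-out sessions.

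4. Label states as engaged by their steep psychometric curves. Never use error weights for this, since they are what you want to measure. Try a posterior cutoff of 0.8 and values around it.

5. Refit in each state, sorting both the current trial and the past ones by state. Count lags in the original sequence. Engaged errors are only about a seventh of all trials, so expect loose estimates.

6. Simulate animals that move between states with no history effects, and repeat the entire analysis on them. Removing repetitive runs could manufacture some switching, and this measures how much.

Show the state-specific weights next to the pooled ones. Do not make failure strengthen an action on the pooled evidence, and give the engaged agent a switching rule only if the real effect goes beyond the simulations.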